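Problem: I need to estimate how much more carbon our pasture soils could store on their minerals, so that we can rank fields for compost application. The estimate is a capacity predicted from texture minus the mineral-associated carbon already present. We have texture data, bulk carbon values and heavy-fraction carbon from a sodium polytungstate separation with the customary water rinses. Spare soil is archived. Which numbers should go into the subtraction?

Remeasure the mineral-associated carbon first. Rinsing sodium-loaded pellets mobilises organic matter, and three rinses can cost about a tenth of total soil carbon. That loss would appear as spare capacity, and because it varies among soils, it could reorder your fields.

Separate archived soil using reagent verified free of C and N. Aspirate, dry the pellet unwashed at about 50 °C, then weigh, grind and analyse it with its salt. Calculate existing carbon as measured concentration × salt-inclusive mass / starting dry soil mass, and subtract that from capacity.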